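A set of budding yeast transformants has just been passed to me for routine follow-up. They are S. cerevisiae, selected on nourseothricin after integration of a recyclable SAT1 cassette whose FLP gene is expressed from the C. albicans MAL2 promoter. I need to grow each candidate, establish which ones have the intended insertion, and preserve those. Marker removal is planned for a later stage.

What I need is enough cells with the cassette intact, so the choice of growth medium comes first. Habit says to use selective broth, yet this flipper does not let S. cerevisiae grow efficiently there. A barely cloudy tube would tell me little about whether a clone is right. Ongoing excision may be producing sensitive daughters, though that explanation is untested. The promoter does leak on glucose, which also makes drug-free broth a poor substitute.

That leaves solid medium, where these cells do propagate under selection. I will pour YPD plates with 10 or 75 µg/mL nourseothricin and work at a concentration that suppresses the untransformed host. Purifying colonies should take two or three days at 28–30 °C, and growing each into a 2 × 2 cm selective patch should take one or two more. Scrapings will supply both the DNA preparation and the 15% glycerol stock.

I will judge candidates by PCR at both junctions, adding a flanking reaction to detect excision. The freezer record will say to revive them on nourseothricin plates.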